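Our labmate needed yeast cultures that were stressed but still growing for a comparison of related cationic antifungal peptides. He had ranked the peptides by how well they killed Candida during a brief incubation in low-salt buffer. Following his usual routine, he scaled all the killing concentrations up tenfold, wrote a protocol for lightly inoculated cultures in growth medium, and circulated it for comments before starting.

The weak step is the common multiplier. Close relatives can respond so differently to salt that their ranking reverses. A salt-sensitive peptide may need around thirty times its buffer killing concentration to inhibit growth. A tolerant one may need no increase, because fewer cells, more time and a milder endpoint offset its small loss. His protocol could leave some cultures barely stressed and others empty.

He should titrate every peptide in twofold steps from about 0.4 to 100 μM, matching the final medium, density and duration. The starting dose is one quarter to one half of the concentration that lowers XTT reduction by 90%.

Failing that, he should judge salt tolerance from killing in saline or, less reliably, from hydrophobicity and aromatic content. At a few thousand cells per millilitre, he can try one quarter to one half of the buffer value for tolerant peptides and 8 to 15 times it for sensitive ones. These guesses rest on little evidence, so he needs a parallel dilution plate and confirmation of substantial but reduced growth with mostly intact membranes.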